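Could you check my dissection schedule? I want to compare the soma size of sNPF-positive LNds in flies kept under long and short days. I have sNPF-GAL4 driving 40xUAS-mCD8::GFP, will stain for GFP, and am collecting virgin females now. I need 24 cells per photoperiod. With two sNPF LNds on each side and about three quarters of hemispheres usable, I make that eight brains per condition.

Your two cells per side is a count of peptide-containing neurons, but you can only measure those the driver labels. Even with your stained reporter, expect about zero LNds or s-LNvs in females and under 0.5 of each per hemisphere in males. Your eight brains could easily yield nothing. The evidence is thin and concerns one line, so check your stock first.

Pilot males and females separately. Fix around ZT20, twenty hours after lights-on in a standard 12:12 cycle, and locate the clock cells with Timeless and PDF antibodies. Then score GFP inside them. Bright mushroom bodies will confirm that the cross and stain worked.

Next, calculate brains as k/(2rf), where k is cells needed, r is positives per hemisphere and f is the usable fraction. If males gave r = 0.2, you would need 24/(2 × 0.2 × 0.75), or 80 brains per photoperiod. If r is near zero, change drivers, since a stronger reporter is unlikely to help. A knock-in may do better, but count its labeled cells before committing.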